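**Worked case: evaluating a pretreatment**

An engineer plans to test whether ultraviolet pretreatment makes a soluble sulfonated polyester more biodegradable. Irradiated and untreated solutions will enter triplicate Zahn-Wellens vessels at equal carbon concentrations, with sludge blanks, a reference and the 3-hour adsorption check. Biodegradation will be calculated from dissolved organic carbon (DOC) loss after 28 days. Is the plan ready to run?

The outcome is a broad total carrying a narrow name. Such totals absorb contributions that the blanks never contain, and a treatment may act on those alone. In potted grass, soil DNA summed as "plant pathogens" can shift mainly because of one fungus that probably lives on moss, revealing little about disease in the grass.

The stray contributor here would be carbon held on sludge or glass. It would raise apparent biodegradation, and if irradiation changes which fragments form, it could create or conceal a benefit. The engineer might recommend lamps that only move carbon into the sludge.

The plan needs revising, because passing at 3 hours does not exclude sorption of products released over the following weeks. Such sorption is the probable reason why polyester removal can greatly exceed biodegradation, though few materials have been examined.

Run both solutions in sealed bottles with pressure sensors and sodium hydroxide traps, at 100–500 mg solids/L and 2.5–4 mg solids per mg test carbon. Leave enough headspace oxygen for both substance and sludge. Record oxygen uptake and DOC loss in the same bottles. Since irradiation may alter the formula, divide net uptake by each dose's measured chemical oxygen demand, and judge the pretreatment on that percentage.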